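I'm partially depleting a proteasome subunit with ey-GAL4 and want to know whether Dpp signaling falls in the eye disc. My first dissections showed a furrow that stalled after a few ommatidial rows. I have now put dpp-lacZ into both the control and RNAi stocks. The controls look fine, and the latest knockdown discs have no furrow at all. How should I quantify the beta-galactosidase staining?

Hold off on quantifying it, because dpp-lacZ may have turned poor progression into apparent initiation failure. Weakened discs can be sensitive to a reporter that controls tolerate. At one temperature, raise driver alone, driver with reporter, driver with RNAi, and driver with both, preferably as siblings. Score furrow presence and Elav-positive area divided by eye field area. If the knockdown's effect differs with the reporter, treat that chromosome as a modifier, even if lacZ staining looks normal. Classify the defect and measure Dpp activity with phospho-Mad in reporter-free discs.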